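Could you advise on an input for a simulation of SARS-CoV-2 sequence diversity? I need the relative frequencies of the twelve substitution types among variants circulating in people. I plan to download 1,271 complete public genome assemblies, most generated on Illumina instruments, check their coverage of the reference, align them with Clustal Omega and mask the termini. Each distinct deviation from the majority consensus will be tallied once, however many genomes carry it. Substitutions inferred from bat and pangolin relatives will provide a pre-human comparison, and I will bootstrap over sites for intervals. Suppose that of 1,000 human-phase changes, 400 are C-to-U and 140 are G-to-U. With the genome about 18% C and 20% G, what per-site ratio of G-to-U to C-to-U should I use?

If this ratio proved wrong despite good coverage and tight intervals, I would look first at the base calls. Oxidised guanine in Illumina libraries can read as T, and counting each variant once gives a private error the same weight as a real mutation. Neither masking nor bootstrapping would reveal that. However, such damage normally affects a small minority of reads at any position, whereas your assemblies report the consensus. Halving the ratio would take about 70 false G-to-U calls, each dominating its position. A few might come from low-input samples, but that many is unlikely.

Counting once also hides recurrent mutations, particularly C-to-U. Yet you have changes at only about 7% of roughly 5,400 C sites and 2% of 6,000 G sites. A simple multiple-hit correction lowers the ratio by about 3%. Hotspots would lower it somewhat further, but these sites are far from saturated overall.

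Dividing each count by the abundance of its starting base gives (140/0.20)/(400/0.18) = 0.315. I would use about 0.32 for G-to-U relative to C-to-U per site, with a rough 95% sampling interval of 0.26–0.38. This describes circulating variants, so it already includes some filtering by selection.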